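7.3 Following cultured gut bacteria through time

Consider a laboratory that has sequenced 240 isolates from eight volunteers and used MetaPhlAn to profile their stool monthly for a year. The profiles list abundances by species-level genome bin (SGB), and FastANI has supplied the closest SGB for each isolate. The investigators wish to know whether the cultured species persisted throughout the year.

A persistent species can seem absent all year if it is sought under the wrong name. Because MetaPhlAn relies on markers, it may report all of a bin's isolates under an SGB other than their closest genome match, even within one database release.

Before linking the tables, simulate reads from each of the 240 genomes and profile them with the stool samples' version, database and settings. Include strong matches. Where a bin consistently receives another label, use that label, and settle mixed bins individually. Genomes below the FastANI cutoff also take their profiler label. This aligns the datasets without deciding which taxonomy is correct.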